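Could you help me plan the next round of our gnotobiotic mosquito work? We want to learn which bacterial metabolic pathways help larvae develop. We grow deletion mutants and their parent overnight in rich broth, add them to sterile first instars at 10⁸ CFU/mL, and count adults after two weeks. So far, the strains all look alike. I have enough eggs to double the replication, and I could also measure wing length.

The usual next move is more replicates and finer readouts, but both leave your heavy inoculum in place. Those cells probably supply ready-made nutrients, which can hide a missing pathway. Spend the eggs on testing each mutant and its parent at 10³ and 10⁸ CFU/mL together, with washed cells, equal food and uninoculated controls. Raise the low dose only if the parent fails there. Plate water and fourth instars to check proliferation and colonisation. Fewer adults only at the low dose, despite normal counts, points to a masked metabolic contribution.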